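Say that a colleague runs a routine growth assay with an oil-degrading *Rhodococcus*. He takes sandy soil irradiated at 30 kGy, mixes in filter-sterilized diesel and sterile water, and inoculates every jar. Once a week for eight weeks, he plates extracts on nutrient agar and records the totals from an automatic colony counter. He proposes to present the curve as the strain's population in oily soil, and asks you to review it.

Presented now, the curve could credit *Rhodococcus* with other organisms' colonies. Soil may retain viable bacteria despite heavy irradiation, and his totals do not distinguish them.

He should incubate uninoculated jars with the same diesel and water, plate them at weeks 0, 4 and 8, and keep those plates for at least a week. Blank plates would support using totals. If colonies emerge, he should try autoclaving the soil in its jars shortly before a repeat, again with controls. If controls are impossible, he should repeat with autoclaved soil and identify examples of each colony type before labeling the curve *Rhodococcus*.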